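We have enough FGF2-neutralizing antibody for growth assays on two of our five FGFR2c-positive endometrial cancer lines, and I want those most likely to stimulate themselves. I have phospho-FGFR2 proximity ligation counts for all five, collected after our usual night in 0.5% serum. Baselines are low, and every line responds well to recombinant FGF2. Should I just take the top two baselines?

Hold off on ranking them. Starvation can lower a line's own FGF2 without affecting its response to recombinant ligand, so your best candidate could be sitting last. Repeat the assay after 16 hours in fresh 10% serum, alongside 0.5% serum, with and without an FGFR inhibitor. Stain unstimulated wells for FGF2 in both media. Choose lines that combine FGF2 with high, inhibitor-sensitive basal counts in full serum. Findings differ between labs, and some FGF loops survive starvation, so let each line's paired measurements tell you whether its old baseline is usable.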